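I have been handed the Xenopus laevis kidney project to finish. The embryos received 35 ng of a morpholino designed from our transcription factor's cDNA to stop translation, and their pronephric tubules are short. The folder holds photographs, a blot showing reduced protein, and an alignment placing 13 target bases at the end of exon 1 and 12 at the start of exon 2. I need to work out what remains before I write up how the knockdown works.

About 12 bases paired beside a splice site can cause intron retention, so my split target could still act on pre-mRNA. The evidence is slim, and my blot cannot tell. I'll run RT-PCR from exon 1 to exon 2 at 35 ng, using DNase-treated RNA, control-injected siblings and reactions without reverse transcriptase. I'll sequence any longer band and measure normal message against a reference, since retained transcripts may decay. Any replacement morpholino inside an internal exon, even over a start codon, will need checking for skipping with primers in the neighbouring exons.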